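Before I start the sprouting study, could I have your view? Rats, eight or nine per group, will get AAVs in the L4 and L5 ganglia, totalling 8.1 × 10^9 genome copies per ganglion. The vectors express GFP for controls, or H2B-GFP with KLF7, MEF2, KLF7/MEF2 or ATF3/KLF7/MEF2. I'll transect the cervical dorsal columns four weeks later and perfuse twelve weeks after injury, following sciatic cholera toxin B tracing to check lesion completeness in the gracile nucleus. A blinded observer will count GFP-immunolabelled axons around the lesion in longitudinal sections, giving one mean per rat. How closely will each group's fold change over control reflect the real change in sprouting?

Let's write the ratio on the board: GFP-positive axons in a treated rat, divided by GFP-positive axons in a control. For that to measure sprouting, an axon must be about equally likely to be visible in both groups.

We might first worry about transduction or neuron survival. The total dose is matched, and although splitting it among vectors could alter coexpression, we would expect modest differences in labelled neuron numbers. Those could blur a small effect, and normalising to labelled axons well caudal to the lesion would largely handle them.

Now we look at where each reporter goes. Control GFP is soluble and spreads along the axon. H2B-GFP is a histone fusion that is imported into the nucleus and held in chromatin. In every treated group, the label therefore stays in the L4 and L5 ganglia, centimetres from the cervical lesion. Antibody amplification cannot make a trace of escaped protein equivalent to an axonal fill. This error doesn't cancel, because it affects only the numerator, and caudal normalisation fails because those axons are unlabelled too.

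So the fold changes will not reflect sprouting. As described, controls will show labelled axons while all four treated groups show few or none, giving ratios near zero even if the factors increase growth. Before starting, we should give every group the same axonal reporter, such as farnesylated GFP, at the same dose and ideally on the factor-carrying vector. We can then confirm cervical labelling in a small pilot and normalise to caudal axon counts. If the constructs cannot change, we could count cholera toxin B-labelled axons at the lesion in all groups, accepting that this includes untransduced neurons, which dilute the effect, and may miss fine sprouts.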